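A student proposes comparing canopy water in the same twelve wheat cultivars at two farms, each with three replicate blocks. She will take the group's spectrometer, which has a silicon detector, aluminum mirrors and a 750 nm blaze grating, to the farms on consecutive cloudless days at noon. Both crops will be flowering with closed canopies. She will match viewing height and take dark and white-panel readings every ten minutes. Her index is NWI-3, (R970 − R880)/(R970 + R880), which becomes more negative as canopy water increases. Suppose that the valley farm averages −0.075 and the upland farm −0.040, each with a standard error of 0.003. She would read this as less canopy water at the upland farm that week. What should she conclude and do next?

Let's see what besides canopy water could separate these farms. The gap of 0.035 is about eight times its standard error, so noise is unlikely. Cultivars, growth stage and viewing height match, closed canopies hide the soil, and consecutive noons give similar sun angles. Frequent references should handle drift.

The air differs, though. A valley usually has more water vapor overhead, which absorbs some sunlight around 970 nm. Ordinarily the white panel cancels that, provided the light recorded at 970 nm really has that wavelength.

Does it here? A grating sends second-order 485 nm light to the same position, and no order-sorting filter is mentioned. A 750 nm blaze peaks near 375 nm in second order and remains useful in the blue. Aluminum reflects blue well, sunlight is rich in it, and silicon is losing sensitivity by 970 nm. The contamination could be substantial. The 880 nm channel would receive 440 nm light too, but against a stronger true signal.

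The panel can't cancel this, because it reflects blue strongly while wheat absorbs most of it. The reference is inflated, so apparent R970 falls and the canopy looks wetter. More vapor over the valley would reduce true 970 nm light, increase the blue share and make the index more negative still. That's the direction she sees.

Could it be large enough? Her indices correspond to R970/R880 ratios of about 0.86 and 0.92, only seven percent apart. Yet the same instrument reads both farms, so a leak of fixed size would move both values together. Only its change from one sky to the other counts. If blue inflated the upland panel reading by ten percent, and extra valley vapor cut the true 970 nm light by a tenth, the inflation would become about eleven percent. That alters the ratio by one percent, where seven are needed. Supplying the whole gap would take a loss of over 40 percent of that light, which is implausible at the edge of the vapor band on consecutive cloudless noons.

So even an unfiltered instrument is unlikely to produce her result, and I have no reason to think hers is unfiltered just because a routine component goes unmentioned. The mirrors and grating may influence the absolute values, but they don't vary with site, and dark and panel readings every ten minutes take care of ordinary drift.

I'd go ahead as she proposes and conclude that the upland canopies held less water that week. She should write up the difference of 0.035, with its standard error of about 0.004, and move on to what caused it, since less canopy water can reflect either drier plants or less foliage.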